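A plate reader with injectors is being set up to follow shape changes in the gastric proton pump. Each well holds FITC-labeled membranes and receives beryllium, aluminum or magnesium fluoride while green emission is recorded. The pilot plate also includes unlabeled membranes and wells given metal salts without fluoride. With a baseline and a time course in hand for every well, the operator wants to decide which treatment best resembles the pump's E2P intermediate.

Start with what produces the light. A well reads F = B + N × b × q, where B is background, N is proportional to the amount of dye, b is the brightness set by protein conformation, and q is the fraction of emission surviving nonspecific quenching. Before injection, q is 1. After correction for background, addition volume and drift:

plateau/baseline = (b after/b before) × q.

Ranking raw changes therefore assumes that q stays at 1. Conformation moves b by only about 7–8%, so even modest quenching can erase or reverse a rise. With 1 mM AlCl₃ and 4 mM NaF, quenching on this pump is large.

The pilot controls cannot expose it. Unlabeled wells have N = 0, making q invisible, and fluoride-free wells never form the complex. The aluminum trace remains one equation with two unknowns. Borrowing q from free dye will not solve it, since bound dye may respond differently.

The procedure follows:

1. Remove aluminum fluoride from the ranking. Examine that state structurally or by radiolabeled antagonist binding.
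2. Equilibrate about 7 µg/mL membranes at 37 °C in potassium-free buffer, pH 7.0, with 1 mM MgCl₂. Record baselines at 495 nm excitation and 515 nm emission.
3. Establish b for true E2P using 5 mM MgCl₂ and 5 mM phosphate. Expect roughly 8% brightening.
4. Give separate wells 1 mM BeSO₄ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Expect about 7% brightening and 8% dimming, respectively.
5. Mix and read for at least seven half-times, allowing about nine minutes for magnesium fluoride.
6. Correct against buffer-injected wells, calculate 100 × (plateau − baseline)/baseline, and compare sign and size with E2P.

To test whether q stays at 1, inject each complete mixture into free dye and denatured labeled membranes, checking pH. Any response indicates interference. The quenching chemistry is unproven, so lower aluminum concentrations need their own tests.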